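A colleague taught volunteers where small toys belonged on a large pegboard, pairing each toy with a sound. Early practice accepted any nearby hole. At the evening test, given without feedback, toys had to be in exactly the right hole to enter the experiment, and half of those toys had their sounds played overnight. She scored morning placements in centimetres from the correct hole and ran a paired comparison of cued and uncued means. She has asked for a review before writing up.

Her analysis is appropriate. The point worth checking in this design is whether people went to bed remembering positions different from the ones being used for scoring. That happens when approximate answers are accepted all the way up to cueing. A sound may then preserve someone's own misplaced location, and distance from the correct location can miss much of the benefit. The remedy in that case is to measure from each pre-sleep placement.

Although her early practice was forgiving, every toy she analysed was in exactly the right hole that evening. The pre-sleep placement and the correct location are therefore the same point, and measuring from either gives identical numbers. Baseline error is zero in both conditions, so there is also nothing to match or adjust for.

She should keep the paired comparison, taking each volunteer's mean uncued distance minus their mean cued distance, and report the average difference with its confidence interval. A positive value means less forgetting with cueing. The write-up should state that the conclusion concerns toys placed correctly before sleep.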